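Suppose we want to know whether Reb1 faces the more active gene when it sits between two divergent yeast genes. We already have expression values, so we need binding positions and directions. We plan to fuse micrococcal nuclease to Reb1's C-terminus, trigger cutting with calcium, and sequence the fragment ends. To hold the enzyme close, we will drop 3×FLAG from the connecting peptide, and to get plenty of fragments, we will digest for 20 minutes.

A hasty analysis would assign a direction to every peak, including late peaks with poor motifs where Reb1 may never have bound. Those would go straight into your comparison with expression. They need independent validation first.

So take your sample at about 30 seconds, with permeabilized cells in 2 mM calcium at 30°C. Peaks are then reproducible and carry strong motifs. And leave FLAG in. Going from 33 linker residues to eight gives essentially the same pattern or, in bench experience, sometimes no cutting. Reb1 cuts mainly upstream with either linker, so you gain nothing.

Now align strong motif matches, at p < 0.001, by strand. Multiply fragment-end counts by genome size over mapped fragments, subtract a free nuclear nuclease control scaled the same way, and average per base across 100 bp. That lopsided cutting gives you orientation. Had it been symmetric, you could not have concluded that binding lacks a direction.

We will therefore keep the long linker and compare expression only against the oriented, 30-second sites.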